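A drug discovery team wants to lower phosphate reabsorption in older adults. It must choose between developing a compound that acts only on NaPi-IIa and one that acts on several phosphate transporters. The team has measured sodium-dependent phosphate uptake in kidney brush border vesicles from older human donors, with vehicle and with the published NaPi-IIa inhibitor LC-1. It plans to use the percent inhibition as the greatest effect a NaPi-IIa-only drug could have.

Question 1. How would this plan distort the choice?

It would flatter the NaPi-IIa-only drug. LC-1 inhibits NaPi-IIb and NaPi-IIc as well, so the forecast includes some 20–40 percentage points of uptake that a selective drug would leave untouched. NaPi-IIa carries only around 40% in older adults, so the forecast could be twice the true effect.

Question 2. What should the team measure to compare the options?

It should test each donor's vesicles side by side with vehicle, NaPi-IIa-selective BAY-767, and LC-1, titrating both inhibitors to check for plateaus. Subtracting KCl uptake from NaCl uptake gives V, S, and P, respectively. The ceiling for a selective drug is 100 × (V − S)/V percent. Covering the whole SLC34 family adds 100 × (S − P)/V points, while 100 × P/V percent escapes both strategies.

Question 3. Do these ceilings predict the response in patients?

They describe vesicle uptake only. Typical human shares also rest on a few non-transplantable kidneys, so the team should use its own donors' values and assess reabsorption in living people separately.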